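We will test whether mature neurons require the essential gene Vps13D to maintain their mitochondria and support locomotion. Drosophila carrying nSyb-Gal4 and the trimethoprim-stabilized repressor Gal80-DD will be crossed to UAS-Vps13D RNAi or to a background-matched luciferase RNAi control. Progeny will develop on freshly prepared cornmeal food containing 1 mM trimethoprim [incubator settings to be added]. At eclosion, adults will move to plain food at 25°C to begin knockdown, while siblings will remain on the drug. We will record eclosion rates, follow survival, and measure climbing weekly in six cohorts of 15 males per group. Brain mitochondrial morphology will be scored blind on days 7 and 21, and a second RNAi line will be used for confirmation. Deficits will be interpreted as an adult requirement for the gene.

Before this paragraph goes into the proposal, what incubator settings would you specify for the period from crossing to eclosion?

The claim of an adult requirement depends on Vps13D remaining intact while the nervous system develops. Here that protection comes from a repressor carrying a degradation domain, and trimethoprim is unlikely to rescue every molecule. Meanwhile, nSyb-Gal4 is a strong driver, and the animals stop eating from larval wandering until eclosion. Repression therefore relies on stored drug throughout metamorphosis, just when adult neurons are maturing.

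Because the switch is chemical, 25°C might seem the natural rearing temperature. However, Gal4-driven expression itself responds to temperature and is generally weaker in the cold. Any Gal4 that escapes repression should produce more hairpin at 25°C than at 18°C. Cooling may also help the destabilized domain stay folded, although I would not rely on that.

The planned controls only partly cover this risk. Normal eclosion would exclude severe developmental damage, but flies can emerge with abnormal mitochondria. A second RNAi line would share the same leak. Siblings kept on the drug would expose an obvious early defect, but that would reveal a compromised experiment without rescuing it, and a mild defect might show only once knockdown deepens.

Cooling has costs, since it roughly doubles development time and lengthens the nonfeeding period. Drug clearance should slow as well, however, and trimethoprim is stable enough that freshly prepared food should last. Trimethoprim is also an antibacterial antifolate, so it may alter gut microbes and slow larval growth. The luciferase controls share that exposure, which makes it an unlikely explanation for a difference between genotypes. I see little reason to protect the drug with constant darkness, because most of it lies within opaque food and the flies benefit from entrained rhythms before climbing tests.

I would specify: "Crosses and progeny of all genotypes will be kept at 18°C and approximately 60% relative humidity, on a cycle of 12 hours light and 12 hours dark, until eclosion." As one precaution, state that adults will be collected daily and that the siblings remaining on trimethoprim will also move to 25°C, so that drug withdrawal is not confounded with warming. I am fairly confident that these settings will reduce developmental knockdown, though they cannot guarantee its absence.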